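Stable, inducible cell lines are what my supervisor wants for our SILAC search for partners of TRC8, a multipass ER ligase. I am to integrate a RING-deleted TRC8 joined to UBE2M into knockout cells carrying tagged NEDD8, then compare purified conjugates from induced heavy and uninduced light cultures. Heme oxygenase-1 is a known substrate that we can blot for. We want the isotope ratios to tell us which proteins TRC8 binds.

A quick reading of flat ratios would say that TRC8 binds almost nothing, when my fusion might simply be bad at tagging. Seeing it induced on a blot wouldn't settle that. In transfected cells, RING-deleted AMFR fused to UBE2M is expressed and still labels poorly, while its short cytosolic CUE fusions modify even a substrate anchored in the membrane. That difference is unexplained, and it isn't established for TRC8 or for stable lines, so I need my own comparison.

I'll make RING-free cytosolic TRC8 fragments as fusions too, and express them alongside the long design in the knockout cells. Unfused TRC8 gives the baseline, while free UBE2M and a binding-defective fusion cover tagging unrelated to binding. I'll probe for the fusion, bulk NEDD8 conjugates and modified heme oxygenase-1. Extra bulk signal by itself could be background, or the fragment might lack that substrate's binding site.

Only lines showing both extra conjugates and substrate modification go into isotope medium, ideally two designs. If there are none, I go back to construct design.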